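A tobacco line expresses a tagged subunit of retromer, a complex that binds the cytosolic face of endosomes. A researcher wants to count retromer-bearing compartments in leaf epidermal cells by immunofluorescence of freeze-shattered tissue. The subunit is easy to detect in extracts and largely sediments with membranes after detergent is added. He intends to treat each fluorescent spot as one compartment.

A spot appears only if its protein survives every bath. Sedimentation cannot promise that: ARP2/3 resists 1% Triton in microsomes but can leach from aldehyde-fixed leaves. Gentler saponin adds no anchor and remains unvalidated.

It follows that covalent attachment should come first. In pH 6.9 PIPES/EGTA/magnesium buffer plus 0.05% Triton, give tissue 20 minutes with the crosslinker MBS (400 µM, freshly diluted). Follow with one hour of MBS (200 µM), formaldehyde (2%) and glutaraldehyde (0.5%). Wash, shatter, then use 0.1% Triton.

This extrapolates from limited ARP2/3 evidence, so check counts with and without MBS.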